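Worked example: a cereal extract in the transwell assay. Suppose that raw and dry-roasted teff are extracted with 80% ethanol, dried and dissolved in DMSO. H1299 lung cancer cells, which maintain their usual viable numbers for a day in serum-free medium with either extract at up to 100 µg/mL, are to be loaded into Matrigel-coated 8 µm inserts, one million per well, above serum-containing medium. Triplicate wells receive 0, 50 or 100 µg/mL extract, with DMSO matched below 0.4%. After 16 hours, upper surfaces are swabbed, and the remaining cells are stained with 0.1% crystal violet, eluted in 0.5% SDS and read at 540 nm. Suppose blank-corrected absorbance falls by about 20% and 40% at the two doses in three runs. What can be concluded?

The absorbance measures cell material left after swabbing, so the first question is whether the extracts simply leave fewer cells available to cross. Killing would need to remove something like 20% and 40% of them to explain your readings. You already know that viable numbers hold for a day at these doses in serum-free medium, which is longer than the assay, so that explanation is unlikely.

Slower growth deserves a separate look, because cells reaching the underside meet serum. With a doubling time of roughly a day, complete arrest would lower the signal by about 37%, but only if every cell crossed immediately and the controls divided at full speed throughout. In practice, the cells spend hours attaching and penetrating Matrigel, and the extracts show no effect on numbers without serum. Growth inhibition might contribute a little, but it is unlikely to produce the 40% fall.

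A million cells is also a heavy load, particularly if these are 24-well inserts, where they would lie many layers deep. Crowding could limit access to pores or fill the underside. However, every well receives the same load, and such a ceiling would tend to compress differences. The reproducible, graded decline shows that the assay still responds, although the exact percentages may depend on seeding density.

You can conclude that the extracts showing this pattern reduce H1299 invasion through Matrigel in a dose-dependent manner, by about 20% at 50 µg/mL and 40% at 100 µg/mL relative to matched DMSO, at concentrations that do not reduce viable numbers. The assay does not distinguish effects on attachment, motility and matrix degradation, and these figures establish no difference between raw and roasted teff. Parallel uncoated inserts would show whether the effect is specific to crossing the matrix or extends to migration generally.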